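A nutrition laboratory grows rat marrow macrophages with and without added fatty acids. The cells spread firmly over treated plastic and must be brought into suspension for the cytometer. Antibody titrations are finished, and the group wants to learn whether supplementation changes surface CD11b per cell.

Measured intensity equals original intensity times the fraction surviving harvest, f. Therefore, observed fold change = true fold change × f(supplemented)/f(control). Identical handling need not equalize those fractions, so keep both near one.

Warm Accutase can lower CD11b staining on mouse macrophages. Start instead with ten minutes at room temperature, collect into cold serum-containing medium, gently scrape the remainder, and pool.

Rat cells need their own validation. Estimate each f by dividing live-cell intensity by that from a parallel dish scraped after 15 minutes in EDTA on ice. If f falls below one beyond replicate scatter, shorten digestion or use EDTA.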